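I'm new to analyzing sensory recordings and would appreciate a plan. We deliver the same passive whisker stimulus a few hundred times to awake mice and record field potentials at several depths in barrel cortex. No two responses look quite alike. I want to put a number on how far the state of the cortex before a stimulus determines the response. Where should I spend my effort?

Spend it on how you measure synchronization. People usually take 1–5 Hz power as a share of 1–50 Hz power, a habit from anesthetized work. In awake cortex, useful information extends much higher, and fitting the numerator can raise explained variance by about half. Adding depths is unlikely to gain anything.

Work with the channel nearest layer 4, and save 30% of each recording for testing. Summarize the opening 25 ms of the response, less its starting voltage, as two principal component weights.

Your first predictor is average voltage in the 10 ms before the stimulus, less the average from 1000 to 200 ms before it. Your second is the power share over the previous two seconds. Build many versions, with numerators beginning at 1 Hz or somewhat higher and ending anywhere from 5 to at least 40 Hz.

Fit each version, for instance by linear regression, and let five-fold cross-validation on the training data decide. Give the winning band with its test variance explained, and trust its advantage over 1–5 Hz if that exceeds two resampling standard errors.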